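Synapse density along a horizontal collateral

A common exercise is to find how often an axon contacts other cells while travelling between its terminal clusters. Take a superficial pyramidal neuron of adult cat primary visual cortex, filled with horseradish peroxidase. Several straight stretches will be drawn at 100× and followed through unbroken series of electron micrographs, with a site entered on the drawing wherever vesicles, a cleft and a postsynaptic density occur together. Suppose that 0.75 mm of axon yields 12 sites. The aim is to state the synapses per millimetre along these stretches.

A hasty analyst who halved this count because it comes from linking segments would report only half the true density. That discount belongs to swellings counted by light microscopy. On the linking segments of these cells, about half of such swellings, when the smallest are included, are bulges with mitochondria and no vesicles. They get into a tally because the light microscope shows a thickening of the axon without resolving a synapse.

In this exercise, a site is entered only when electron micrographs show the structures that define a synapse. A bulge without vesicles never reaches the list, whatever its size or position and whatever caused it. The entries are already synapses, so the usual calculation applies.

1. List the sites along each stretch. A synapse normally extends through several consecutive sections and receives a single entry.

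2. Take the length of each stretch along the path of the axon, including its travel in depth. Use the portion covered by the micrograph series, since that is the portion from which the sites come.

3. Add up the sites to obtain the number of synapses, N, and add up the lengths in millimetres to obtain the distance examined, D. Every site has a weight of one.

4. Divide N by D to obtain the density. Here, 12 divided by 0.75 gives 16 synapses per millimetre. The reciprocal expresses the same result as about one synapse for every 63 micrometres of axon.

5. State the count and the length beside the density, as for any measurement of this kind, and say how a site was defined.

For the supposed data, report 12 synapses in 0.75 mm of linking axon, a density of 16 per millimetre.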